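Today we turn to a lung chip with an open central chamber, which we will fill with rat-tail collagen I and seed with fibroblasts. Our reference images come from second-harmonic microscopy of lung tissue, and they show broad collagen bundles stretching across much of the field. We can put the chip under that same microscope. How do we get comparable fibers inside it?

Many of you would let the chip gel at 4 °C. That does coarsen collagen, but crowding takes it further. You might expect a crowder to multiply nuclei and refine the mesh. Yet when 8 kDa polyethylene glycol, or PEG, nominally occupies 100% of the volume, long, thick bundles grow at 37 °C.

Would a bigger polymer do better? At that same occupancy, it actually yields shorter, thinner fibers, and viscosity may be why. Leave the polymer out and you get the finest network of all.

So dissolve 8 kDa PEG in PBS at about 400 mg/mL. Combine it with an equal volume of 2.25 mg/mL collagen at pH 7.5, fill the chamber, warm it for an hour and wash twice with PBS. Try neighboring PEG concentrations too, because occupancy depends on an assumed molecular radius.

This behavior is known from just one laboratory, so verify it by running identical ridge detection on chip and lung images. Also measure stiffness, since your cells will feel that change along with the bundling.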